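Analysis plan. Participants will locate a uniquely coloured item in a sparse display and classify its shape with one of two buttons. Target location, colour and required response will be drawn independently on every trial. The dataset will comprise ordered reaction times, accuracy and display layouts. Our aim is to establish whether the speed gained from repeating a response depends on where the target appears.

We will model lags one to eight jointly, because transfer between locations can be absent from the preceding trial yet emerge from earlier ones. As evidence for this is limited, we will estimate the different-location benefit at lag one, its mean over lags two to six, and their difference. Concluding strict specificity will require both benefits to exclude a prespecified meaningful size. We will also compare, by AIC, models in which decaying response history transfers everywhere, nowhere else, or with weight exp(−d/σ), where d is target separation and σ is fitted.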